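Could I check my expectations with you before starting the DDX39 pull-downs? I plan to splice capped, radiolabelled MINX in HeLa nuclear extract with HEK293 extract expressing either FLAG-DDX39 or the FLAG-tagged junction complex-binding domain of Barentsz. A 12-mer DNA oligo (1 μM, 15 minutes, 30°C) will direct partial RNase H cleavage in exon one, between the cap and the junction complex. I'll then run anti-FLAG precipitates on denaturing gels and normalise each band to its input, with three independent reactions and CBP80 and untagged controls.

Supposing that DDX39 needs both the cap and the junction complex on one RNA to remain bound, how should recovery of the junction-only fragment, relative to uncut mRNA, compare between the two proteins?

We can start with what distinguishes the junction-only fragment from uncut mRNA, apart from the cap. It is shorter, carries less label and has an exposed 5′ end. Dividing each band by its own input cancels the differences in labelling and in survival up to that point. Later decay would have to be strongly selective for one pull-down to mislead us, which is unlikely in matched extracts kept cold.

The fragment has also lost some MINX sequence. Could DDX39 simply prefer that stretch? Barentsz would not correct for this, but such a preference would have to supply most of the stable binding. DEAD-box helicases mainly grip the RNA backbone, so that is unlikely. It matters more for generalising to other transcripts than for this prediction.

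Because cleavage is partial, we have cut and uncut RNA in the same tube, so expression and bead efficiency cancel within each ratio. Barentsz also tells us whether the junction complex survived cleavage.

We therefore expect Barentsz to recover the junction-only fragment about as efficiently as uncut mRNA, giving a ratio near one. DDX39 should give a much lower ratio, with the fragment approaching untagged background. CBP80 should recover the capped fragment and uncut RNA, but little junction-only fragment.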